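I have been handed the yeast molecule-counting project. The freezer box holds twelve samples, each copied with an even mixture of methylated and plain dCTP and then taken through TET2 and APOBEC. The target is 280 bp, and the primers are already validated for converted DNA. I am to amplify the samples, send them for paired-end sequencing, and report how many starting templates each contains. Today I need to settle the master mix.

Does the enzymatic conversion call for anything special? It can when the molecules are around 10 kb long. At that size, PCR with plain nucleotides may produce almost nothing of full length, and supplying 5-methyl-dCTP again during amplification can rescue it. My target is only 280 bp, though. Short deaminated DNA is routinely amplified with normal nucleotides, and nothing shows that it needs the supplement. The methylated nucleotide has already done its job by creating the patterns.

So I will make the usual mix, with all four standard dNTPs at 200 µM each and both primers at 0.3 µM. The polymerase still has to read through uracil. I will include a water blank, follow the enzyme's recommended extension time, and stop cycling as soon as there is enough product of the right size.

When the reads arrive, I will check that about 40–60% of cytosines have changed. Then I will group reads by pattern, allowing for sequencing errors, and count the groups to estimate the templates recovered from each sample.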